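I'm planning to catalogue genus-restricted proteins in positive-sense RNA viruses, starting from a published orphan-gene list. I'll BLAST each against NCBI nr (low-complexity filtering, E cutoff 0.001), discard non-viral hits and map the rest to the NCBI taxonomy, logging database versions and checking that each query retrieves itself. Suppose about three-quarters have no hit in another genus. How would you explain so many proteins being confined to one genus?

A protein can lack hits outside its genus because it arose recently or because its relatives are no longer recognisable. Pairwise BLAST becomes unreliable at roughly 20–30% identity, especially for short proteins. RNA viruses evolve so quickly that homologs in different genera often fall below this level while retaining their fold and function. Self-retrieval shows that the search ran properly, but says nothing about sensitivity to distant relatives. Missed homology could therefore affect a substantial share of the list.

The starting list compounds this. Published orphans were probably selected because similar searches found nothing, so another BLAST search largely repeats the selection. Its three-quarters cannot represent viral proteins generally.

The result should thus be reported as proteins with no BLAST-detectable homolog outside their genus. The likeliest explanation for many is divergence beyond detection, with sparse sampling of related viruses contributing. Some will be real innovations, such as overprinted genes, but this design cannot say how many. Before invoking gene birth or host adaptation, the proteins should be searched with PSI-BLAST, HHblits and HHpred, then compared by predicted structure and genome position. The apparently restricted fraction should fall appreciably, and the remainder will still be only candidates.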